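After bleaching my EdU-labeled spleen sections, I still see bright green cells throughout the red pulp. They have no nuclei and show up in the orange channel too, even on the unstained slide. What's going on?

Those are almost certainly red blood cells. They fill the red pulp, lack nuclei, and autofluoresce in green and orange after fixation, often surviving dye bleaching. Seeing them on the unstained slide rules out leftover EdU signal as the cause.

The simplest fix is to count EdU only within DAPI-positive nuclei and exclude objects that glow in both channels before staining. You can also subtract a registered background image taken at the same exposure.

If they still interfere, try 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for 10 to 30 minutes, or TrueVIEW. Test a spare section first, since quenchers can dim real signal.

Next time, move EdU or your weakest marker to far red. PBS perfusion helps somewhat, but spleen retains plenty of blood.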